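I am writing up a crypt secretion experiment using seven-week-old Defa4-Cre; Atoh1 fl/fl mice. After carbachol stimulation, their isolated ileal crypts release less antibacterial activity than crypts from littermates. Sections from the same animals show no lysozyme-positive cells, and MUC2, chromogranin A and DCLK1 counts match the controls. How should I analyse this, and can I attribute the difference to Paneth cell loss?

The natural first move is to compare genotypes and credit the difference to Paneth cells, and here that is right. This cross becomes misleading in older animals, around six months and beyond, when small intestinal goblet and enteroendocrine cells can be missing too, although the colon is spared. Yours are seven weeks old, and their own sections show that those lineages remain. Normalise activity to crypt number, subtract unstimulated release, and compare groups with each mouse as one replicate. Report the result as an effect of Paneth loss, stating the age.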